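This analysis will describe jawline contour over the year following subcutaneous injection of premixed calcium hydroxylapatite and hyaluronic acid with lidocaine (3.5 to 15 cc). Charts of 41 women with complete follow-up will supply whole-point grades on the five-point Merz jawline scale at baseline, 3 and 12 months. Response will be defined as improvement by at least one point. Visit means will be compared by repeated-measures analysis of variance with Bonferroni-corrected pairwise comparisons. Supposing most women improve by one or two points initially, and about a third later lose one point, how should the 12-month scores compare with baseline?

Let's put rough numbers on the board. If most women improve by one or two points, we might have a mean gain of about 1.3 at three months. A third then losing one point subtracts about 0.33, leaving a gain near one point.

What else differs between visits? Each woman is her own comparator, so fixed anatomy and any constant grading offset largely cancel. A year of ageing does not cancel, but it is small and works against the benefit. Grading drift or weight change would need to shift the whole group by about a full grade to explain the result, which is unlikely.

We might also worry about applying analysis of variance to coarse ordinal grades, whose residuals cannot be strictly normal and whose variances may differ. With 41 paired observations, though, the mean change is reasonably well behaved. A rough standard deviation of 0.7 gives a standard error of 0.11, so our gain is about nine standard errors, against a Bonferroni threshold of about 2.5. The error would have to be underestimated more than threefold to change the verdict. A sign test should agree, since many women remain improved and few, if any, are worse.

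We should therefore expect 12-month scores to remain significantly better than baseline, roughly one point lower on average, with some fading from three months. Women who gained two points and lost one still count as responders, so most should still meet the response definition.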